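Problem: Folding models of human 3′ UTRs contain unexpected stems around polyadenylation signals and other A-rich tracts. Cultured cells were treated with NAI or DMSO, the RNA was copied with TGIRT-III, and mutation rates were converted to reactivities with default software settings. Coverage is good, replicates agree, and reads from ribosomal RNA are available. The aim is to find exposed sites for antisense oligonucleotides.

Likely cause: This reagent and enzyme can give adenine the lowest mutation increase, even though it responds strongly in other SHAPE protocols. Normalizing all bases together then makes open adenines appear paired. The evidence covers one protocol, so confirm the effect in your libraries.

Diagnosis: At sites with at least 1,000 reads in both samples, subtract DMSO rates from NAI rates. Plot cumulative raw rates by base, and divide the mean adenine increase by the mean for other bases in each replicate. Most importantly, compare bases at known accessible, unpaired rRNA positions. Weak adenines there implicate the assay.

Remedy: If paired and unpaired adenines remain distinguishable, try scaling each base separately. If they do not, remove adenine constraints, because rescaling would enlarge noise. Treat both changes as unvalidated, and accept one only if the rRNA prediction improves.

Before discarding a target: Compare 50-nucleotide windows, then compare them again using only C, G and U. Averaging alone cannot remove the bias against A-rich sites.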